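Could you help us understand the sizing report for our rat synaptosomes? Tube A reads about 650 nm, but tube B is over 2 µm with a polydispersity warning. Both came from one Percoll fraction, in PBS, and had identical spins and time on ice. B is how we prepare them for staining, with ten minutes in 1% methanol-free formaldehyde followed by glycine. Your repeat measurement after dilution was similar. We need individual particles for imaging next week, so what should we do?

Tube B has most likely been clumped by the formaldehyde. This happens even with brief, cold fixation, probably because glycine cannot fully stop the crosslinking. The 650 nm reading is reasonable for single synaptosomes, and persistence after dilution suggests stable clumps. Light scattering overweights large particles, so B may still contain plenty of singles.

For next week, I would switch to ethylene glycol bis(succinimidyl succinate), or EGS, which glycine does quench:

- Pass fresh material in cold PBS once through a 27 gauge needle. Avoid Tris, which consumes EGS.
- Fix for ten minutes with 2 to 2.5 mM EGS from a fresh 100 mM stock in dry DMSO.
- Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
- Try roughly 2, 5 and 10 µg protein per 12 mm polylysine coverslip. Leave for an hour, then wash gently. The negatively charged particles attach without spinning.

Salt, pelleting and delays also encourage clumping. If clumps persist, replace PBS with 0.32 M sucrose containing 5 mM HEPES, pH 7.4. Without EGS, attach fresh particles first, rinse, then fix and quench on the glass.

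Percoll fractions should respond to EGS like crude preparations, but check this week. Compare A, B and a trial coverslip under the microscope with a membrane dye to confirm clumping and choose a density. Even unfixed material can contain aggregates, so before trusting colocalization, stain for VGLUT1 and VGAT, which should rarely coincide.

If B is all you have, triturate gently and pass it through a 5 µm filter, accepting some loss and remaining doublets. Avoid sonication, which ruptures terminals.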